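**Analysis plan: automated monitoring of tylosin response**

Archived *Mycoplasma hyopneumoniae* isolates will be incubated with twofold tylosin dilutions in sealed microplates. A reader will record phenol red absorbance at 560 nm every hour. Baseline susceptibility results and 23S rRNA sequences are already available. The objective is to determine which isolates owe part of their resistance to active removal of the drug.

**Inhibitor dose.** Paired series will contain solvent or, provisionally, 5 µg/mL reserpine. This level can lower macrolide minimum inhibitory concentrations (MICs) by over two orders of magnitude without affecting growth. The conventional 20 µg/mL will not be adopted because it inhibits this organism. The reader tracks acidity just as the eye does, so it would also register slower growth as greater tylosin activity.

**Qualification.** Because tolerance beyond a single lineage is uncertain, tylosin-free cultures at approximately 10⁶ CFU/mL will receive 0, 5, 10 and 20 µg/mL in identical solvent. The final dose will be the highest whose absorbance trace shows no lag. Failure at 5 will trigger a lower range. Plate counts at 0, 24, 48, 72 and 96 hours must confirm normal growth.

**Outcome.** MICs will be read when the solvent control turns. Runs with a lagging reserpine-only control will be invalid. A replicated ratio of solvent MIC to reserpine MIC of at least four will support efflux, interpreted alongside genotype. Smaller ratios will not exclude efflux, and no specific pump will be inferred.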